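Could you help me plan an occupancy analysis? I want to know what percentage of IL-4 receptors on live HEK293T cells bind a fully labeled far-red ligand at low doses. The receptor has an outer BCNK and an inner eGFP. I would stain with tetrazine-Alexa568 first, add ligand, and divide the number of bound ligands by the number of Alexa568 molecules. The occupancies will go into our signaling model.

Click staining on live cells can leave most receptors unmarked. At one IL-4 receptor site under your conditions, it slows abruptly after 1-2 minutes and tags roughly a fifth in five. That would inflate your occupancies about fivefold. Since outcomes vary from lab to lab, establish your own denominator.

1. Stain ligand-free, chilled cells with 1.6 µM dye on ice, sampling at 2, 5 and 30 minutes. Subtract background from cells lacking BCNK.
2. Obtain molecular brightnesses by fluorescence correlation spectroscopy at your imaging settings, after reacting 100 nM dye with 500-fold excess BCNK for 30 minutes.
3. Divide membrane count rates by brightness in 15-40 cells, and calculate f = dye number ÷ (eGFP number ÷ 0.8).
4. Make sure that a saturating, fully labeled 1:1 ligand reads 100% on receptor without BCNK. This guards against overcounting eGFP.

Ligand binding changes the yield, so always stain before adding ligand, with the same dose, time, cell density and washes. Give your model occupancy = bound ligands × f ÷ dye number.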